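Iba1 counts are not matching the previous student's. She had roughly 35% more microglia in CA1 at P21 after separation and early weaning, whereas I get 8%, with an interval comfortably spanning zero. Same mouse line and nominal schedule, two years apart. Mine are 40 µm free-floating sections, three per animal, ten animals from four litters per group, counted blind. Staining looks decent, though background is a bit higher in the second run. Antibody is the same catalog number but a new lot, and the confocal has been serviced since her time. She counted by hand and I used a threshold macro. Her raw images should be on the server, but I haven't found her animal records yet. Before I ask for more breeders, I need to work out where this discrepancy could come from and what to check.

My first suspect is the counting method. A threshold macro can merge neighboring cells or count processes and background, and activated microglia may segment differently enough to hide a group difference. The quickest test is to run your macro on her images and hand count both sets blind, starting with about five animals per group, using the same CA1 boundaries and depth.

If your effect appears by hand, add background subtraction and a soma size filter, or stay with manual counts. If hers disappears on a blind recount, suspect her scoring.

Next is sampling noise. With four litters per group, 8% and 35% may be compatible, especially if she used few litters. Fit litter as a random effect and see whether your interval includes 35%.

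Then compare your staining runs, checking that the groups were balanced across them. If they disagree, restain spare sections together with the antibody retitrated, and check penetration through the middle of the stack. The confocal service matters little if somata are clearly visible.

If the difference survives all that, the treatments may have differed in practice. Ask the animal facility for her records, particularly sex, weaning age, pup weights, separation temperature and diet. Get the exact weaning food, since low-protein recovery gel alone can stunt pups and raise corticosterone where moistened chow may do neither. Whether that affects microglia is uncertain, but lighter pups in her cohort would be a clue. Hold off on breeders until the recount is done, then size any repeat by litters, assuming an effect below 35%, or pilot first if your diets differ.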